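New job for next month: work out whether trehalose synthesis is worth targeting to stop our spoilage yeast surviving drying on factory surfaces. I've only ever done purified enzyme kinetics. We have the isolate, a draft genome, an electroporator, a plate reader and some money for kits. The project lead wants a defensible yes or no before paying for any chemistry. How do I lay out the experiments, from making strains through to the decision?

Delete TPS1, which encodes trehalose-6-phosphate synthase, restore it, and test whether drying survival follows trehalose content. Allow two to three months, and borrow a yeast geneticist for the first transformation if you can.

Start by confirming the species by ITS sequencing and searching the genome for TPS1 and TPS2, the phosphatase gene. Check copy number and ploidy, since spoilage yeasts are often diploid or hybrid, and test sensitivity to nourseothricin and hygromycin.

Meanwhile, establish the assay with the parent. Dry about ten million washed stationary phase cells on steel coupons at factory temperature and humidity for one, three and seven days. Rehydrate, vortex and count colonies against undried samples. Aim for at least 10% parent survival, leaving room to see a fall.

For deletions, electroporate a resistance cassette with 500 to 1,000 base pair flanks, starting at 1.5 kV in a 2 mm cuvette, and recover for three to four hours before selection. Add Cas9 with a guide if targeting is poor or there are several copies. Confirm both junctions and loss of the coding sequence by PCR, keep two independent mutants, and reintroduce the gene into one. Mutants lacking TPS1 often cannot grow on glucose, so recover and compare all strains on galactose or glycerol, whichever your isolate uses. Delete TPS2 too, remembering that its effects may reflect toxic trehalose-6-phosphate accumulation.

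Run three independent experiments, including cells dried in product residue, and measure trehalose in hot water extracts with a trehalase kit, subtracting free glucose.

Agree the threshold beforehand. I would say yes if trehalose disappears, survival falls at least a hundredfold under factory conditions, and restoring the gene rescues both. Depleted trehalose with little survival loss means no, while persisting trehalose means the test is inconclusive. Before funding chemistry, check partial suppression with a tunable promoter, because inhibitors rarely achieve complete loss and won't remove trehalose already stored.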